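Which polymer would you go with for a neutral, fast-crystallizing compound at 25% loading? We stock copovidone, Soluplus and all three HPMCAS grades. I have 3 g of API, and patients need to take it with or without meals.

I'd go with HPMCAS-M. It holds fast crystallizers in supersaturation well, takes up little moisture, and dissolves from about pH 6. H often inhibits crystallization better, but needs about pH 6.8, making release less dependable across meals. L is the alternative if M releases too slowly. Copovidone is riskier at 25% because it is hygroscopic and releases drug in the stomach, and Soluplus can release slowly and trap drug in micelles.

Confirm the choice with about 50 mg of API. Spike a concentrated DMSO stock into FaSSIF containing 1 mg/mL of each predissolved polymer, aiming for ten times crystalline solubility, and follow the concentration for three hours against a polymer-free control.

Then spray dry the best two from acetone, if solubility allows, using about 400 mg of API each. Slowly dried films can unfairly fail a fast crystallizer. Check XRPD and DSC initially and after two weeks open at 40 °C/75% RH.

Test both with 30 minutes in acid followed by FaSSIF, and separately in FeSSIF-V2. Its pH of 5.8 is borderline for M, so also run it at 5.0, 5.5 and 6.5. Check the low-pH residues for crystals, since a fast crystallizer can crystallize inside wet, undissolved polymer, which could cut fed exposure. That is mainly a concern with H, and less certain for M or in people. Favor the polymer with the smallest fed/fasted gap across that range, then confirm in vivo. If both crystallize, drop to 15 to 20% loading before changing polymer family.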